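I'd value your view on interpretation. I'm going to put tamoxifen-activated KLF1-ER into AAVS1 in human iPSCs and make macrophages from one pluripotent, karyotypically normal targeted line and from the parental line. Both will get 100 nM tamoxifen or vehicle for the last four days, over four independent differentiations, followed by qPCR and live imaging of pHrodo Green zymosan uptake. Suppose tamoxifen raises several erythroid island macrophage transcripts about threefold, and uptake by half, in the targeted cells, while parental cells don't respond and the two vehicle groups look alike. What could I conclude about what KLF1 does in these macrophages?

My first thought is that everything rests on one targeted line, and four differentiations repeat whatever that line acquired during derivation, including changes too small for a karyotype. But the main comparison is within that line, with and without tamoxifen. An ordinary clonal difference in maturation or phagocytic ability should appear in vehicle too, and the vehicle groups match. A quirk would have to be silent at baseline, respond to a dose the parental cells ignore, and happen to raise island macrophage genes. That seems much less likely than KLF1-ER working as designed. A second clone would mainly tell me how well the effect size generalises.

Could tamoxifen itself be responsible? It can affect oestrogen receptors, lipid handling and lysosomes, but 100 nM is low for the latter two, and the unresponsive parental cells address the question directly. I would set that aside.

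Then I consider pHrodo, which brightens with acidity as well as with the number of particles eaten. If the increase is in total fluorescence, faster or deeper acidification could contribute. Macrophage phagosomes normally acidify enough to light the dye well, so greater uptake is my likelier reading, and counting internalised particles per cell in the same movies would separate the two.

I would conclude that activating KLF1 for the last four days is sufficient, in these iPSC-derived macrophages, to raise several island-associated transcripts about threefold and zymosan phagocytosis by about half, consistent with a shift towards an erythroid island-like state. The matching vehicle groups also suggest little leakiness in these readouts. I would stop short of saying that the genes are direct targets, that endogenous KLF1 is required, or that the cells better support erythroblasts or engulf extruded nuclei, since those functions would need erythroid co-culture.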